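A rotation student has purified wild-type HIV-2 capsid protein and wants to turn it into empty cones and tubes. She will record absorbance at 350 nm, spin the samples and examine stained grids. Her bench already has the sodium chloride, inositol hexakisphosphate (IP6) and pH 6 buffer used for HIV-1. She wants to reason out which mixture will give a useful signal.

Turbidity and pellets require large particles, and forming these depends on the anion. With HIV-2, even 3 M NaCl plus IP6 leaves the protein unassembled, while glutamate acts within minutes. Therefore, choose 1 M potassium glutamate. Shape then depends on pH: acidity gives HIV-1 cones but mainly HIV-2 spheres, so cones and tubes call for pH 7.0. Include 50 mM potassium HEPES and 1 mM IP6, add protein to 200 µM, and incubate for an hour at 37 °C. Because laboratories disagree, test both salts and confirm order by microscopy.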